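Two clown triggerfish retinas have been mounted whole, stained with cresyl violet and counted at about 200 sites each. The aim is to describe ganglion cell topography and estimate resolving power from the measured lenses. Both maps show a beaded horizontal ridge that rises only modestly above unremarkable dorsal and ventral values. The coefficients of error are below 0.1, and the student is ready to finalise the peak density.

Most people would first recount the ridge on a finer grid. To see why that falls short, write the observed density at each site as C = pD, where D is true density and p is the fraction stained well enough to count.

At the clean periphery, p approaches one, so the counts look right. Along the meridian, stubborn vitreous can lower p to around a half or a third. A smooth ridge in D multiplied by an uneven p becomes a low, beaded ridge in C. Extra sampling only estimates pD more precisely, and both retinas may share the bias.

It follows that p needs its own check. Compare meridional and peripheral staining, and treat faint fields as unmeasured. If they touch the ridge, prepare another retina, removing the central vitreous completely without scraping. Vitreous remains an inferred explanation, so accept beads that recur under even staining.

Only then calculate acuity as √D/(2a) cycles/degree, using peak D in cells/mm², a = arctan(1/(2.55r)) in degrees, and lens radius r in millimetres.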